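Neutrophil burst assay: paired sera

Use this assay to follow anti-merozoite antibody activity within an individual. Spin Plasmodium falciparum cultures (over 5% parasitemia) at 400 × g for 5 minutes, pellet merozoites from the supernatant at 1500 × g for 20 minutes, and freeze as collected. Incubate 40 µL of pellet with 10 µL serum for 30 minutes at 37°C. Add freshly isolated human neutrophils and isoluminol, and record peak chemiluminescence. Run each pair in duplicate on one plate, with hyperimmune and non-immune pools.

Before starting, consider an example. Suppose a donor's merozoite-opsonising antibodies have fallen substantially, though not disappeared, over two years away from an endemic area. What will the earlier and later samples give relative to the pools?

I first want to know what this readout depends on. Isoluminol reports oxidants released outside neutrophils, and antibody-dependent burst assays were built around particles that hold IgG densely enough to cluster Fc receptors. They need accessible antigen and responsive neutrophils, but they do not need a living target. Frozen merozoites have lost their ability to invade, yet retain surface antigens, and crude preparations like this are the usual material for the merozoite version. The neutrophils, which really must be fresh, are fresh.

My main hesitation is what else sediments at 1500 × g. I expect hemozoin, food vacuoles, membrane debris and some red cells, and some of these can stimulate neutrophils or absorb light. To hide the decline, they would have to drive the cells close to their maximum or quench most of the signal. With one well-mixed preparation on one plate, both sera and both pools meet the same contaminants, so I expect mainly a shared background, which the non-immune pool reveals. Antibodies bound to parasite debris may contribute some light, but these should also tend to wane without exposure. That limits claims about particular antigens, but is unlikely to reverse the comparison.

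I also wonder about saturation, since serum makes up a fifth of the opsonisation mixture. Both samples would have to remain on the plateau for a substantial fall to go unseen. That could happen in an exceptionally strong responder, and dilution would expose it, but I have no reason to assume it here.

I therefore expect the earlier sample to give the higher peak, closer to the hyperimmune pool, and the later sample to give a clearly lower peak that is still above the non-immune pool. The earlier sample's exact position depends on the donor's starting activity, and the fall in light need not be proportional to the fall in antibody.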